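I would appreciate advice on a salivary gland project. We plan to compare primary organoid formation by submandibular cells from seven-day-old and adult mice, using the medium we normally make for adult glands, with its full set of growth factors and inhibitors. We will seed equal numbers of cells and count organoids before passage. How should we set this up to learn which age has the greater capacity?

A quick ratio could mistake a response to your medium for limited neonatal capacity. Complete adult medium suppresses day-seven yield in mouse pituitary, but that is not established for salivary tissue.

Divide at least three independent preparations per age between your recipe and a trial version retaining only its core factors. Seed identically, count together, and weigh differences against variation among preparations. Should either age decline, test single omissions from the full recipe before trusting the ratio. Without a clear change, report both, as inhibition could still be masked. If one or both improve and neither declines, lead with the leaner medium.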